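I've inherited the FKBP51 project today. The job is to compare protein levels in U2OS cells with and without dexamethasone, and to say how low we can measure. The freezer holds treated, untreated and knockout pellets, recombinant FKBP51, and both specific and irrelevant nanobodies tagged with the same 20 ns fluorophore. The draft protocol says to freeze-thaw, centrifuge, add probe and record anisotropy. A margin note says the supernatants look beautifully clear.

Clarity only tells me the particles are gone. These cells will release DNA and RNA that stay dissolved, and my readout can't distinguish a probe slowed by them from one holding FKBP51. Estimating viscosity from protein content would miss them too. The draft needs a digestion step.

How much could it matter? I'll use r = r0/(1 + τ/θ), with r0 = 0.4, a 20 ns lifetime and a rotational time θ of roughly 0.6 ns per kDa. My 15 kDa nanobody should give 0.12 alone and about 0.26 bound. Stretch the free θ by half and I start at 0.16. I could subtract that, but I wouldn't get the range back.

So I'll resuspend every pellet at 50 million cells per mL in PBS, 5 mM MgCl2, 0.01% Triton X-100 and protease inhibitors. Those must be EDTA-free to leave magnesium available. After three freeze-thaws, I'll add a Benzonase-type enzyme to cut both nucleic acids, allowing 90 minutes at 37 °C. Then come 20 minutes at 20,000 × g and 4 °C, 10 minutes of supernatant with probe, and the read.

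I need a pilot first, with the irrelevant nanobody in buffer, in digested lysate and in lysate warmed without enzyme. I'll push dose or time until the background levels off. A blot will tell me whether FKBP51 stays intact and in solution, and I'll go colder if it suffers. Should an offset linger, I'll check optics with probe-free lysate, followed by nonspecific binding, before calling it the floor.

For the real plate, each sample gets a parallel irrelevant-nanobody aliquot to subtract. Standards go into knockout lysate digested the same way, staying short of saturation, with extra knockout lysate keeping the total equal everywhere. My limit will be 3.3σ/slope, where σ is the standard deviation of digested knockout blanks.

I suspect viscosity, but this won't prove it, since the dye might also bind nucleic acids. I'll record whatever disappears as nuclease-sensitive background.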